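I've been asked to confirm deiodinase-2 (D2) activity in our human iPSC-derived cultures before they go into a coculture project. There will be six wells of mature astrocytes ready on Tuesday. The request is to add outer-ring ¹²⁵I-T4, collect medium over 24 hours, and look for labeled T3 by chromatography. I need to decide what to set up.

Labeled T3 turns up in medium when cells take in T4, deiodinate it and send the product back out. So my readout needs export as well as enzyme, and I should think about whether these cells provide it.

The troublesome case I remember is young cerebral organoids. At day 20, with one protocol using male iPSCs, their medium shows no detectable labeled T3 despite active D2 in their sonicates. Given those, I would break up the tissue and report capacity.

My cultures also come from iPSCs, but they are mature astrocytes, which export the T3 they make. Medium sampling suits them, and sonication is unnecessary for this question.

I'll purify the tracer on LH-20 on Tuesday morning and incubate cell-free wells beside the cultures, so that impurities and spontaneous breakdown aren't credited to the cells. At each time point I'll separate T4, T3 and iodide, then subtract the cell-free T3 fraction. T3 accumulating above that background will be my evidence of activity. I'm going ahead with the medium collection as requested.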